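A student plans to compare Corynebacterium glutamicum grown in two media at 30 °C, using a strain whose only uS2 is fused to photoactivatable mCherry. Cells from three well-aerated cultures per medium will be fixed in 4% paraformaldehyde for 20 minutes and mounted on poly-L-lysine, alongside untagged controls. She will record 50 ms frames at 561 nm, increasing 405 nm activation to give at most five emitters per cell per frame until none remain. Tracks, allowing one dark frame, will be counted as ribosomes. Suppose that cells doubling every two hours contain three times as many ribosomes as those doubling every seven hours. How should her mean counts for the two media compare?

Each cell makes tagged uS2 as it grows, but a new PAmCherry needs time and oxygen to become activatable. Good aeration supplies the oxygen, although faster-growing cells will hold a larger share of young, dark protein. Taking a rough maturation half-time of 30 minutes, about 80% would be mature at a two-hour doubling time and 93% at seven hours, turning threefold into about 2.6-fold. Even a one-hour half-time would leave about 2.3-fold, and any maturation after fixation would reduce this bias. Transfer into fixative and the 20 minutes there give the cells little opportunity to make or degrade many ribosomes, so their content should still reflect the growing culture.

Once on the microscope, some molecules will never activate or will bleach undetected, while others will blink for longer than one frame and be counted twice. These effects could shift absolute counts considerably, perhaps twofold. However, the fluorophore, fixation and tracking rule are the same in both samples, so the errors should act as a largely shared multiplier.

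Overlap could be less even-handed, because five emitters in one small bacterium will sometimes merge. But she caps the number active per frame and records to exhaustion, so a cell with more ribosomes mainly takes longer to count. To erase the difference, fast-growing cells would need to be counted at a third of the efficiency of slow-growing ones. Nothing here approaches that, and their probably larger size would slightly reduce overlap.

She should find mean counts roughly three times higher in the two-hour medium, after subtracting the untagged background, with maturation perhaps bringing the ratio nearer 2.5. The design supports that relative comparison, although absolute ribosome numbers would need a calibration for detection and blinking.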